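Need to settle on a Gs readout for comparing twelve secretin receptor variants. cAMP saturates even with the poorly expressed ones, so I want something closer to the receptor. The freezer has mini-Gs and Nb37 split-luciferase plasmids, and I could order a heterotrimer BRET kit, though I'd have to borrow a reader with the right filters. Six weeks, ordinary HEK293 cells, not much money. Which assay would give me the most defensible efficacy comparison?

Use mini-Gs. Its recruitment is essentially unamplified, so it avoids the receptor reserve that flattens your cAMP differences, and you already have the plasmids and reader.

The catch is that maximal recruitment depends on receptor number, so measure surface expression in parallel by ELISA or flow cytometry against an extracellular tag. Titrate wild-type DNA over roughly a thirtyfold range, plot Emax against surface expression, and judge each variant against that curve. This is more defensible than simply dividing by expression.

I'd put the small luciferase fragment on the receptor C terminus and the large one on mini-Gs. Start with about 5 to 20 ng of receptor and 20 ng of sensor DNA per well of a 96-well plate, and read at 24 hours. Run secretin from 10 pM to 1 µM in 0.1% BSA, recording for 20 minutes, with wild type on every plate. If your variants are untagged, a membrane-anchored fragment saves cloning.

Allow two weeks for setup, three for at least three independent transfections, and one spare. Report the result as coupling efficacy, since mini-Gs stabilizes the active receptor and doesn't measure nucleotide exchange.

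Nb37 usually has a smaller window but makes a useful check on two or three key variants. It can also respond to Gq/11, which your receptor may activate, so run that check with and without the Gq/11 inhibitor YM-254890 (1 µM, from 30 minutes before agonist through the read) and take what remains as Gs. I'd buy the BRET kit only if your central claim concerns heterotrimer activation itself.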